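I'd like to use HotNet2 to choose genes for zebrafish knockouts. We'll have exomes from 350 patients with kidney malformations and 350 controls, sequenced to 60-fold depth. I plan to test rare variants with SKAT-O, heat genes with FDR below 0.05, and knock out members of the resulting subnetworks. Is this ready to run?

Look at the point where a graded measurement becomes a yes or no. When the bar suits strong responses, weak but real ones get scored as nothing. Some HIV antibodies, for instance, level off below half-inhibition on many strains, so demanding 50% hides much of their activity.

Your bar is significance, which many causal genes won't reach with 700 subjects. HotNet2 passes too little heat to cold genes to bring them back, so worthwhile knockouts would never be made. It may also refuse a list shorter than 20.

Change that step first. HotNet2 picks connected genes out of a short list, which must extend beyond significance. Keep network genes with q < 0.5, or the 20 with the smallest p-values if fewer pass, as they probably will. Give these −log p and everything else zero. Don't substitute a local FDR inflection, which is erratic, or pad to 50 or 100, where over half your knockout candidates could be false.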